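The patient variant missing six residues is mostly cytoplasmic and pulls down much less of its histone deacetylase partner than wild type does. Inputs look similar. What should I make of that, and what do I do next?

My best bet is that the deletion impairs nuclear import, and the variant pulls down less deacetylase because the two rarely meet. That assumes the partner is mainly nuclear in your cells, so check this, especially for one that shuttles, such as HDAC4 or HDAC5.

There are three explanations worth considering, likeliest first.

1. The deletion disrupts an import signal. Look for lysines and arginines in or near it, remembering that shortening a bipartite signal's spacer can also break it. If that is the only defect, restoring nuclear entry should restore binding.
2. It damages the binding surface or local fold. Mislocalization could then be secondary, if the deacetylase normally holds your protein in the nucleus. See whether the residues lie in a folded domain in a structure or AlphaFold model, and whether deacetylase knockdown makes wild type cytoplasmic.
3. It increases export, perhaps by exposing an export signal. Rapid nuclear accumulation with leptomycin B, typically 10 to 20 nM for two to three hours, would show that the variant can still enter, although weakened import remains possible.

Next, add an SV40 NLS to the variant and repeat the co-IP beside the original variant, wild type with and without the NLS, and empty vector. Confirm by imaging that it really becomes nuclear. If binding stays weak, suspect the interface or fold. If it returns, location may explain the defect, but if the deletion removes a basic motif, the added NLS might replace it in binding, even from a distant site.

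If that motif fits the monopartite core K(K/R)X(K/R), change only the third residue, which matters least to importin. Make an alanine and a milder substitution in wild type, with no added NLS. A mutant that stays nuclear but loses the deacetylase implicates the motif beyond import. Retained binding leaves this open, since the basic residues could do both jobs. Should the result be ambiguous, compare binding using purified or in vitro translated proteins, which takes location out of the comparison.

Make sure the inputs match for both proteins, and normalize the deacetylase signal to the bait actually recovered across three experiments, since equal inputs don't guarantee equal capture.

Finally, test the same constructs on a known target gene or reporter, ideally in cells lacking the endogenous protein. If the patient is heterozygous, also coexpress variant and wild type to look for a dominant negative effect.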